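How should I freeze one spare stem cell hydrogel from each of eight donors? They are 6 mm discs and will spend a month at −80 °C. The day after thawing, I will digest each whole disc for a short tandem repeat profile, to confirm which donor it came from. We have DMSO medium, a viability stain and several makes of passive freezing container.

With an assortment of containers and only a day of recovery, it is fair to ask whether an early look at the cells will be standing in for later performance. That substitution exaggerates success, because something can appear intact and still fail a harder task. Containers sold as 1 °C/min can differ about threefold in cooling time, and faster cooling is probably why some gels that stain well at first go on to secrete poorly, stall and lose cells.

Your question, however, is whose DNA is in the disc. A cell destined to die on Friday carries the same repeat lengths as a thriving one. The injury may well occur, but it cannot turn one donor's profile into another's.

Use whichever container fits your vials, follow its instructions with your usual DMSO medium, and thaw and extract as planned.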